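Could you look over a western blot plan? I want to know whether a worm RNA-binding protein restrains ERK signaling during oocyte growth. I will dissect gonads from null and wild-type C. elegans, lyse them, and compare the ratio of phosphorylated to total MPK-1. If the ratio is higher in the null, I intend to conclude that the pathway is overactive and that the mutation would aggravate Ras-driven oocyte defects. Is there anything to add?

A phospho-MPK-1 band sums molecules from every part of the gonad, regardless of what they accomplish there. Even a real increase can accompany lower output. Loss of rskn-1 adds signal in the loop while suppressing Ras-driven small oocytes at 25 °C and enlarging weak mpk-1 oocytes at 20 °C, perhaps because RSKN-1 both restrains MPK-1 phosphorylation and helps the pathway act on oocytes.

Your most important addition is genetic. Put the null into let-60(ga89ts), the activated Ras allele, and into mpk-1(ga111ts). Measure oocytes beside the single mutants at 20 °C and 24 hours after moving mid-L4 animals to 25 °C. You need both conditions, as each rskn-1 interaction appears at only one.

Then recover the spatial information by staining intact gonads, pooled with marked wild type. Score early pachytene, midpachytene, loop and proximal oocytes separately. Avoid lip-1 lysate as a high-signal standard, since different labs find opposite effects.

Run the blot to describe phosphorylation, and take your conclusion about oocyte growth from the double mutants, even if the band points the other way.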